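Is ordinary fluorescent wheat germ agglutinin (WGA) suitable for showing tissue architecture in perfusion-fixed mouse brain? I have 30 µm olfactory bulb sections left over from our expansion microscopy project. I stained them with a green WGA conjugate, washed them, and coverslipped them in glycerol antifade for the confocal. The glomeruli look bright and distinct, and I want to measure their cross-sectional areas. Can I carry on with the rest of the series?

Yes, you can carry on with the same conjugate. WGA becomes troublesome when a sample is anchored with Acryloyl-X, embedded in a gel, digested and expanded. It has few lysines for that anchor to react with, so much of it can wash out. The remedy there is biotinylated WGA, acrylamide-modified streptavidin before gelation, and a biotin-coupled dye afterward. Results vary between labs, so anyone expanding should check it against a direct stain.

Your sections went from the wash straight under a coverslip. The lectin remains bound to the tissue's sugars and has no gel to join, so the brightness you see is the brightness you will work with.

Stain the remaining series identically, and include an unstained section to assess autofluorescence. Set the laser and gain below saturation, keep them constant, and take a quick stack to confirm that your measurement plane is evenly labeled. Then outline the glomeruli using a consistent sampling rule and convert to area with the calibrated pixel size.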